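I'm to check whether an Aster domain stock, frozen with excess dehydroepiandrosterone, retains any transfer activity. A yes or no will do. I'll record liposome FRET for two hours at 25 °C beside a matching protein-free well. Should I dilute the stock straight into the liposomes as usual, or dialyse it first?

This protein will arrive carrying a ligand that can escape into lipid, so its activity may change during the run. Steroid-loaded Aster domains do hesitate before transferring quickly, probably while the membranes take up steroid. If I wanted inhibition from an initial slope, I'd overestimate it, and would need to put steroid with liposomes first.

But I only need to know whether transfer happens at all. The steroid delays and partly inhibits a working domain, and can't make a dead one work. With the whole long trace available, a late start gives the same answer as a prompt one.

I'll skip dialysis, dilute directly to about 125 nM, and score the stock active if sensitized rhodamine emission falls clearly below the control.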